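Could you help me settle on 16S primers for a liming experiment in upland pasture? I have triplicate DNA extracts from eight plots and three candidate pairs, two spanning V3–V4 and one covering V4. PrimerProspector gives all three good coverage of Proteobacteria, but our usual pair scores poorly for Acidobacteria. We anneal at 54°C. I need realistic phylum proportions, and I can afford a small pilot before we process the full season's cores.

Keep all three pairs for the pilot. Your usual pair could even give too many Acidobacteria reads. Coverage counts database entries, whereas a group's read share is its starting share multiplied by its amplification relative to the community average. Your local lineages may match well, or their competitors may amplify worse. Steps 3 and 4 therefore matter most.

1. Rescore the pairs against a current database, using plain mismatch totals alongside the weighted scores. Plain totals may track sequencing better, but support is thin, so see which fits your pilot.

2. Sequence the same triplicate extracts with each pair, using the polymerase, cycle number and annealing temperature intended for the season. Primer differences can outweigh soil differences.

3. On those very extracts, run qPCR for Acidobacteria, other dominant or flagged groups, and total bacteria, ideally with two total assays. Use plasmid standards, and inspect efficiencies and melting curves. Divide group copies by total copies to get each qPCR share.

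4. For every pair, divide each group's read share by its qPCR share, and calculate the rank correlation across groups. Take ratios above one as seriously as ratios below one, judging both against your triplicate variation. One inflated group pushes the others down.

5. Classify the reads in each length peak before tightening size selection. Many Alphaproteobacteria yield shorter products across V3, so a second peak may be real.

6. Choose the pair with the best combination of qPCR agreement, richness at equal depth, repeatability and few organelle reads. Since qPCR primers have biases too, take any important disagreement to a mock community or shotgun sequencing.

Don't turn coverage into a correction factor. The evidence for reversed predictions is narrow, and their mechanism is unsettled. Mismatches near the 3′ end can still cost you taxa, so repeat the check if you raise the annealing temperature.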